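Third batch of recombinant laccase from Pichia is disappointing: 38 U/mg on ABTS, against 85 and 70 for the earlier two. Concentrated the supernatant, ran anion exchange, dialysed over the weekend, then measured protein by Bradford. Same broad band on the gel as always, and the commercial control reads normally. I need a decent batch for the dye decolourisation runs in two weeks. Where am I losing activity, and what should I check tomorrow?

My best bet is copper-depleted enzyme, either poorly loaded during expression or depleted during the long dialysis. Both would leave the gel unchanged.

Tomorrow, assay any retained supernatant, concentrate and pre-dialysis pool alongside the final material and an earlier batch. Compare total units to locate the loss, and check these causes:

- Copper loading is suspect if the supernatant was already weak. Incubate an aliquot with 0.1 to 0.5 mM copper sulfate for an hour and overnight at 4 °C, then assay against a copper-only blank. Treat the batch if it recovers, though failure doesn't exclude poor loading.
- Dialysis is the culprit if the pool was good beforehand. Check the buffer's pH and look for EDTA, azide or residual chloride. Desalting into fresh chloride-free buffer near pH 6 should relieve reversible inhibition.
- Bradford may be overestimating the enzyme. Remeasure old and new batches together, and compare band intensities at equal nominal loads.

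Start a backup culture this week with 0.2 to 0.5 mM copper sulfate, inducing at 20 to 25 °C and holding the pH near 6. Desalt that batch instead of leaving it to dialyse.

Your present batch may still do for decolourisation if its activity is stable and you have enough to dose by units.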